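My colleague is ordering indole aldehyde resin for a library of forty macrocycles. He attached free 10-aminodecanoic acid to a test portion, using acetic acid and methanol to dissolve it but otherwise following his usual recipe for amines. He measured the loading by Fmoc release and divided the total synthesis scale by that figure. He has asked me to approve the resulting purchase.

Hold the order, because his recipe dehydrates with trimethyl orthoformate. Despite the acid, 3 Å molecular sieves should roughly triple the loading, cutting the resin needed accordingly. Shake 150 mg of resin with 20 equivalents of predissolved amino acid and 5 g of sieves in 12.5 mL of 3:2 acetic acid/methanol (37 °C, 18 hours). Remove the sieves, then reduce with 30 equivalents of NaBH3CN for 18 hours, vented in a hood for hydrogen and HCN. Evidence for the gain is limited, so remeasure the loading before recalculating.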